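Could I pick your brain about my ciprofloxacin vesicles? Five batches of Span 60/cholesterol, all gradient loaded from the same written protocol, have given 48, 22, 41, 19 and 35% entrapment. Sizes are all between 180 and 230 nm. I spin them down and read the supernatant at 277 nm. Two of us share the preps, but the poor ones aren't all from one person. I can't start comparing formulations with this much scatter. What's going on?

My best bet is that the gradient varies between batches, through something the protocol leaves unstated. Check the assay first, though, because that only takes an afternoon. Split one batch into three, spin each, and measure both the supernatant and the pellet, dissolved in acidified methanol, against matched standards and blank vesicles. If the replicates agree and account for about 90 to 110% of the drug, look to the preparation.

- The gradient may be incomplete or fading. Leftover external ammonium sulfate or acid buffer, or a wait before loading, reduces uptake. Fix the exchange volumes and times, check the external pH (and conductivity, if you exchange into sucrose), and load within an hour. See whether the 19 and 22% batches sat longer.
- The loading pH may be drifting. Ciprofloxacin hydrochloride acidifies weak buffers, and the drug is least soluble near neutrality, where crystals can pellet and count as entrapped. Your high values could therefore be the wrong ones. Measure pH after adding drug, hold it at one value around 6, and run a drug-only tube through the incubation and spin to reveal precipitation.
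- The spin may leave vesicles behind. At 200 nm they pellet poorly in a benchtop centrifuge, and both their drug and their scattering inflate the 277 nm reading. Absorbance at 450 nm, where ciprofloxacin doesn't absorb, gives this away. If you see it, switch to a desalting column or a centrifugal filter checked for drug binding.
- The loading temperature may vary. Heat speeds drug entry but can also drain the gradient from Span 60 vesicles, so if you load warm, the poor batches may have run hotter or longer. The best balance for ciprofloxacin needs checking: split a batch between room temperature and your usual setting, and sample at 15, 30 and 60 minutes. Then fix both the time and the temperature, measured in a dummy tube.

If the assay holds up, both of you should load portions of one freshly exchanged batch side by side. Agreement there points upstream, to the exchange or to variable vesicle losses during hydration and sizing, which a cholesterol assay will reveal. Once three independent batches fall within about five percentage points, start comparing formulations.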